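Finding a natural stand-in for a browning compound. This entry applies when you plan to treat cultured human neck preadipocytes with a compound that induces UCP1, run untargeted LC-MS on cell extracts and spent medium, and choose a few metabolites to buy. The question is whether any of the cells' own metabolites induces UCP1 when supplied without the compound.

1. Include a related compound, ideally sharing the target, and confirm that it does not induce UCP1. This can narrow a dozen or more candidates to a few.
2. Sample cells and medium at baseline and 24 hours after vehicle or either compound, with six biological replicates, so each change has a reference.
3. Control the false discovery rate, then remove medium ingredients and medium-only changes, which are not compound effects.
4. Prioritize metabolites moved up or down by the active compound but not its relative (Tukey test, p < 0.05). Keep the decreases. In human preadipocytes, a metabolite can fall inside, rise in the medium and still cause browning when added, so a list of increases would lose it.
5. Search the raw medium files for each candidate, including below the usual intensity threshold, because that threshold discards weak but real peaks.
6. Test activity directly, since abundance cannot show it. Buy the compound-specific candidates first, whichever way they moved, and titrate them, scoring UCP1 against vehicle and a positive control and measuring viability.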